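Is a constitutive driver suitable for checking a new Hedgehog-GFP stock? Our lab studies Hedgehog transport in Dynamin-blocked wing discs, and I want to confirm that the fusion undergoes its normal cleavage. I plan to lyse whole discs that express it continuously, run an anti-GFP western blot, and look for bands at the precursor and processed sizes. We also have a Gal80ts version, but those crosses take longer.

Yes, it is suitable. The choice of expression scheme becomes a concern when you want to locate new protein during a Dynamin block. In that setting, constitutive cholesterol-modified Hedgehog-GFP accumulates on basal membranes as well as in puncta, whereas protein switched on with the block is mostly punctate and shows no visible basal accumulation. Picking imaging planes from the first pattern can make you overlook the second.

You are lysing whole discs and asking about molecular size. Protein from every depth goes into the same tube, and a cleaved molecule answers your question regardless of where it sat or when it was made.

Calculate the expected precursor and processed masses from the position of GFP in your construct. Dissect in cold buffer, lyse with protease inhibitors, and run the sample beside a size ladder and a lysate of discs without the transgene, which will reveal nonspecific bands. Then probe for GFP and look for the processed product at its predicted size. Go ahead with the constitutive discs.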